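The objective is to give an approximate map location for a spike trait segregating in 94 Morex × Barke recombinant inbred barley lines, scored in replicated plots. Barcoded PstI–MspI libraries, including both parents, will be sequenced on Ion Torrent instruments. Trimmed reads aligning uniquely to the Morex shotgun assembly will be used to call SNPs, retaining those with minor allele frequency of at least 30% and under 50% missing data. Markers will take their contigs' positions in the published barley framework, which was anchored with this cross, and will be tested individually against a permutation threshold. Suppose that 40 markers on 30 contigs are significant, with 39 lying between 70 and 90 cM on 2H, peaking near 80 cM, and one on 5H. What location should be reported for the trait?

The location will be read from the agreement among independently placed contigs. A draft assembly can misplace a marker, either because its reads align to a related sequence or because its contig is wrongly anchored. Such errors generally affect individual contigs. For them to create this peak, most of the 29 contigs on 2H would have to be wrongly assigned to the same 20 cM interval. That is implausible, particularly in a framework anchored with this same cross. Local errors in order could change which marker ranks first, but would barely move the cluster.

The single 5H marker carries much less weight. A real second locus should usually bring its linked neighbours up with it, so an isolated hit is more likely to be a misplaced 2H marker or a chance association. Its genotypes will be compared with those at the 2H peak and at neighbouring 5H markers. If it follows 2H, it is part of the same signal. Whatever that comparison shows, the 2H assignment stands.

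With 94 lines, the position is approximate, and the span of significant markers is not a formal confidence interval. The 5H hit will be noted as an isolated association, without claiming a second locus. The trait should be reported as mapping to chromosome 2H near 80 cM, with significant markers extending from 70 to 90 cM.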